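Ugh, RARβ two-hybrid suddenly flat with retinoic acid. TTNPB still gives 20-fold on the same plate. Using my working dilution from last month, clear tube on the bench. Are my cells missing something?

Your cells are fine, and the retinoic acid has almost certainly degraded. A 20-fold response to TTNPB shows that the receptor, partner and reporter all work. TTNPB is much more stable, whereas retinoic acid isomerises and oxidises in light and air, especially when dilute.

1. Discard the bench tube and dissolve fresh all-trans retinoic acid at 10 mM (3 mg/mL) in DMSO under dim or yellow light. A protected frozen stock is also fine.
2. Freeze single-use aliquots in amber or foil-wrapped tubes at −80 °C, and make working dilutions on the day.
3. Run 0.1 nM to 1 µM alongside TTNPB and vehicle, keeping DMSO at 0.1%. Dose with the hood light off and keep the plate dark.

If fresh material is also flat, try a new lot, since opened powder oxidises too. If it works only at high doses, consider losses to plastic in serum-free medium, which 0.1% BSA reduces, or cellular metabolism, which a shorter exposure of 6 to 8 hours can help reveal.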